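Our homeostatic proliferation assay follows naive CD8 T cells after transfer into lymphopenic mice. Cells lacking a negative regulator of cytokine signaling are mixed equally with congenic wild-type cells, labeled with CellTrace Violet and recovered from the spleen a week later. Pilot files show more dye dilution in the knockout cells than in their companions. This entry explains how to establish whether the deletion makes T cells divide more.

The companions may have changed as much as the knockouts, or more. Both draw on limited IL-7, so a better consumer could open a gap by depriving the other population.

1. Set up knockout:reference and wild-type-littermate:reference transfers on the same day. The second mix is essential, because it shows what reference cells do beside ordinary competitors.

2. Use one reference preparation, and match allotype arrangement, ratio, cell dose and host conditioning. Otherwise a technical difference could pass for an effect of the neighbors.

3. Split recipients about evenly, because the informative comparisons run between mice and are noisier than paired ones.

4. Record the highly divided fraction or absolute number of each population. Shares of total donor cells cannot show which one moved.

5. Plot all four populations, so that a shifted reference is visible. Label their means M for knockout, Rm for its companion, W for littermate and Rw for its companion.

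6. Estimate M − W and Rm − Rw with confidence intervals, using mice as replicates and experiments as blocks. These give the knockout's change under competition and the change imposed on its neighbors.

7. Estimate (M − Rm) − (W − Rw) in the same way. This suffices for relative fitness, but it equals (M − W) − (Rm − Rw), so it still counts any reference loss as a knockout advantage.

8. Confirm that W resembles Rw, to catch allotype or preparation effects. Call the reference stable only if the interval for Rm − Rw rules out a meaningful part of the gap.

9. Repeat the experiment to see whether any shift recurs. The evidence behind this precaution comes from one receptor in mouse B cells, so its size and direction in T cells need measuring.

10. For further tests, raise the knockout proportion to see whether the shift grows, and transfer each genotype alone to see whether the phenotype needs competitors.

If control mixes are missing, report only a difference relative to competing wild-type cells, with no claim of intrinsic enhancement.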